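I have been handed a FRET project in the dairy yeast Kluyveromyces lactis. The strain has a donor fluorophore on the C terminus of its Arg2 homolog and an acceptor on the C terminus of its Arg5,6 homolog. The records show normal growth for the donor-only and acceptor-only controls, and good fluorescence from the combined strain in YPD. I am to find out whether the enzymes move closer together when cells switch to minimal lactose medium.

Before I interpret any FRET, I need to know that this strain makes arginine. YPD never asked it to, and the controls each carry just one tag. In budding yeast, this same pair of individually harmless tags can produce an auxotroph.

I am tempted to argue that cleavage puts the acceptor on the reductase and spares the kinase that binds Arg2. But that argument applies in budding yeast too, and it gives the wrong answer there. I also can't assume failure. The evidence is plate growth in one background of another species, where even one gene deletion can change which pair fails.

So I will wash untagged, donor-only, acceptor-only and combined cells, including independent isolates, and spot tenfold dilutions from OD 0.5. I need YPD, minimal lactose, and minimal lactose with 1 mM arginine. If all grow alike, I can proceed. If only the combined strain depends on arginine, I will move a fluorophore or change its linker and retest. Imaging with added arginine would only show me a defective pathway in cells that no longer need it.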